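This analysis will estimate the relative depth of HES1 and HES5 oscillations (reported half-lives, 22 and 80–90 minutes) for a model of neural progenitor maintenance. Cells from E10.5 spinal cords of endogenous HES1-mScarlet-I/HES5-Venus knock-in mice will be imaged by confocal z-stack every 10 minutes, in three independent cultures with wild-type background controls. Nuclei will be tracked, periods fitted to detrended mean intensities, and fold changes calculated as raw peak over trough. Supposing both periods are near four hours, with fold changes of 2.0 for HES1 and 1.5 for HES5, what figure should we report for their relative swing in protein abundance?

I'm comparing two proteins through two different fluorophores, so I need to know what cancels. Brightness, laser power and detector gain are constant multipliers, and they drop out of each peak-to-trough ratio.

Maturation is less obvious. Much of the short-lived HES1 will be destroyed before mScarlet-I lights up. The average dark fraction also cancels, but the delay smooths the oscillation, possibly unequally. The surviving fraction of the relative amplitude is k/√(k² + ω²), where k is the maturation rate plus the degradation rate, and ω is 0.026 per minute for a four-hour period.

Taking rough maturation half-times of 35 minutes for mScarlet-I and 15 to 20 for Venus, I get k of about 0.020 + 0.032 for HES1 and 0.040 + 0.008 for HES5. Both retain nearly 90% of their amplitude, because HES1's faster turnover offsets its slower fluorophore. If Venus took 30 minutes, HES5 would retain about 77%, shifting the comparison by around 15%. Erasing the difference would require Venus to take about an hour, which seems unlikely.

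Background is additive, so it wouldn't cancel. If it made up a fifth of the HES1 trough, the true fold change would be 2.25. The wild-type controls supply the offset for each channel, so I take "raw" to mean background-subtracted but not detrended. If that subtraction hasn't been done, it should come first.

Finally, I need to define swing. As (peak − trough)/(peak + trough), it is 0.33 for HES1 and 0.20 for HES5. Correcting for maturation gives roughly 0.37 and 0.23, leaving the ratio almost unchanged.

I would report that HES1 swings about 1.7 times as deeply as HES5 relative to its own mean, with roughly 15 to 20% uncertainty from maturation. I'd give the measured 2.0-fold and 1.5-fold changes alongside it, noting that their quotient, 1.33, is a different measure and that neither compares absolute molecule numbers.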